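Bare polymer nanoparticles can enter macrophages more readily in a saturating dose of fucoidan, a substance meant to block uptake receptors. Nobody knows why. The boost can offset a real blockade of protein-coated particles, making the receptors look unimportant.

DAPT, used to block Notch signalling, can also reduce stimulated calcium entry in endothelial cells, by an unknown route. Calcium-dependent responses may shrink, exaggerating Notch's role. Both drugs move the measurement in a second way, which simple subtraction assigns to the target.

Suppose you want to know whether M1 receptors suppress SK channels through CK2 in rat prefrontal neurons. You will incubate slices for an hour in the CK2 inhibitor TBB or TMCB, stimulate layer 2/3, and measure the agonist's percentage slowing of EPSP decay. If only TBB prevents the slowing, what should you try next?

Again, the conclusion rests on a measurement that a drug could alter by several paths.

| Drug | Readout | Extra action | Target's role looks |
|---|---|---|---|
| Fucoidan | Uptake | Enhances uptake | Smaller |
| DAPT | Cell response | Reduces calcium | Larger |
| TBB | EPSP decay | May prolong baseline | Larger |

The last row comes from hippocampal cells, and analogy alone couldn't supply it. There, CK2 inhibitors can slow decay even when apamin blocks SK. TBB may leave so little room for further slowing that the agonist seems blocked while still suppressing SK current. Percentages hide the shifted baseline.

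Reports are mixed, so test this suspicion in cortex by washing TBB onto apamin-treated cells for 20–30 minutes. Then make SK tail current your readout, recording in TTX and XE-991 at baseline, in agonist and in 100 nM apamin. Calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin). If CK2 is required, both inhibitors should bring F closer to 1 than vehicle does.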